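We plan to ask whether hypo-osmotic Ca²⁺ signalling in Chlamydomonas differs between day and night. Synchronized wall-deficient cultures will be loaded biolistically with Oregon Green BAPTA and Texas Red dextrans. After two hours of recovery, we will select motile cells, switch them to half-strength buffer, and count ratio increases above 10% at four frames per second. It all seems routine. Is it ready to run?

Most people would ask about bombardment damage, which you have covered by resting the cells and choosing motile ones. My concern is that a mutant lacking part of its surface is standing in for the normal organism, in a study of a stress that acts at that surface. Such a substitute may have lost some of the sensing arrangement, or adjusted its physiology, while looking perfectly healthy.

For Chlamydomonas, wall-deficient strains appear not to give the hypo-osmotic spikes seen in half or more of walled cells. Nobody has established why, and the evidence is too sparse to exclude a responsive minority. They can respond very well to salt, so that offers no reassurance. You would probably get flat traces at both times, and might conclude that time of day makes no difference to a response you had never elicited.

Make three changes before you start. Synchronize a walled wild type instead. Replace the half-strength buffer, which is too gentle even for walled cells, with a rapid switch to deionized water plus 50 µM CaCl₂. Then lower the event threshold to 3% above each cell's fitted baseline, held for at least two consecutive frames, because the average spike with these dyes is only about 6%. Apply the same rule to unstimulated recordings from both times of day to measure false positives. Try one daytime batch first, and book the night sessions once responding cells give about four spikes in the first minute, each lasting about two seconds.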